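Someone who tests touch in rats would naturally assume that the filaments used on paws will serve for the chin. Yet a feeding rat often withdraws its chin only at forces beyond that set, so an animal that can feel appears unresponsive.

Enzyme gels hold a similar trap. Some hydrogenase complexes stain under pure hydrogen but vanish under the dilute gas of an anaerobic chamber, probably because they require more. In each case, a customary strength conceals a real capacity.

**Worked case**

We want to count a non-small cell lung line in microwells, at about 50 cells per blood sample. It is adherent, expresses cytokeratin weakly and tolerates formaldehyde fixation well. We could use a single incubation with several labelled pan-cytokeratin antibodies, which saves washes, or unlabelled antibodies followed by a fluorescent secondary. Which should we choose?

A faint responder may fall under the threshold of a routine test and be scored as nothing. The single incubation is our paw filament or dilute gas, and would show only about five of the fifty cells.

Choose the second method. Pooling conjugates widens isoform coverage, but these cells need the brightness of several secondaries on each primary. Apply IgG1 clones CK3-6H5, AE1 and AE3 for 30 minutes, beginning at 5 µg/mL. After three washes, apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes. Include CD45-PE clone 5B1, an IgG2a, because an IgG1 clone would turn leukocytes green.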